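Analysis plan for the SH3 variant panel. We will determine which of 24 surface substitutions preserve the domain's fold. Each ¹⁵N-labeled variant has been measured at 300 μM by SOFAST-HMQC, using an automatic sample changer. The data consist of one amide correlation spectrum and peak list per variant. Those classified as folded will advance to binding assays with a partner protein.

Such screens usually score clustered amide peaks as unfolding, which misclassifies folded variants whose core signals are broadened by aggregation. We will therefore remeasure every poorly dispersed variant near 20 μM, with extended acquisition and CHAPS increments up to about 10 mM. Recovery of many dispersed peaks will count as probable folding, while a nearly complete, sharp, persistently clustered set will count as probable disorder. Because this test is only lightly validated, light scattering will accompany it. Detergent could mask binding, so assays will also monitor labeled partner with unlabeled variant in CHAPS-free buffer.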